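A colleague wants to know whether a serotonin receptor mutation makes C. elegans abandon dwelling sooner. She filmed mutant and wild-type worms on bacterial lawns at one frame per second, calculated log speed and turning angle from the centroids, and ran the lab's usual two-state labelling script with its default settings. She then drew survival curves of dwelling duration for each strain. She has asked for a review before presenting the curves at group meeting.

Relabel the tracks using a hidden Markov model with Student's t emissions before comparing survival curves. Default scripts commonly assume Gaussians, under which one extreme frame can force a switch, even after log transformation. Every false switch cuts a dwell in two, so a twitchier strain would appear to leave sooner.

Replace turning angle, which is unreliable in slow worms, with a flag r for negative dot products of successive velocities. Add acceleration, |v₂−v₁|/Δt, summing the velocities instead at reversals. Its correlation with speed helps identify dwelling. Transform speed and acceleration by asinh(value/noise), taking noise from an immobilized worm.

Score frames by pʳ(1−p)¹⁻ʳ|S|^(−1/2)(1+q/5)^(−3.5), where p is the state's reversal probability, S is 0.6 times the covariance, and q is squared Mahalanobis distance from the state mean under S. Iterate forward-backward and weighted moment updates with one shared covariance and switching fixed at Δt/τ, starting with τ = 86,400 s. Finish with one unconstrained pass.

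Use common state definitions for both strains, but inspect individual fits too. Repeat the comparison at other τ values and report them, since durations can shift severalfold.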